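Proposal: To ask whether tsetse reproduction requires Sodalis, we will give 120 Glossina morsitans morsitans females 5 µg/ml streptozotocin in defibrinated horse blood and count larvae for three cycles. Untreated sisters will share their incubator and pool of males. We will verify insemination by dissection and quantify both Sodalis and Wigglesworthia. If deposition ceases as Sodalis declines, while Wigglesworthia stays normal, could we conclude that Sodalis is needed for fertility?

Review: Failed mating is the familiar explanation for barren cages, and your insemination check deals with it.

The weakness is that the argument eliminates one side effect and then credits everything left to the intended target. A compound given to a whole animal can act on the animal's own cells. Showing that a second microbe is unharmed says nothing about that route.

In this design, Wigglesworthia is that second microbe, and the tissue at risk is the ovary. You should expect deposition to cease whether or not Sodalis matters, so you would assign the bacterium an essential role that it doesn't have.

At 2.5–20 µg/ml, streptozotocin causes ovarian atrophy and allows no larvae beyond the first cycle, with Wigglesworthia at normal density. Direct toxicity is the probable explanation, although the mechanism is unknown. Please lower the dose to 0.5 µg/ml, given in every meal from emergence and throughout reproduction, which leaves mothers fecund and still produces Sodalis-free young. Keep pupae from every cycle, and screen offspring by qPCR and microaerophilic culture, with untreated flies as positive controls. Then intercross cleared flies without antibiotic, confirm clearance in their progeny, and make your fertility comparison in that unexposed generation.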